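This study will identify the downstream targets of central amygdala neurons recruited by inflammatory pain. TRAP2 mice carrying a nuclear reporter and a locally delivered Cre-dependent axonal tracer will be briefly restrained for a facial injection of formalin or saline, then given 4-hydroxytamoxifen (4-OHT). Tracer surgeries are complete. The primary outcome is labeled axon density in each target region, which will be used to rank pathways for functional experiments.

Restraint and facial puncture themselves activate the nucleus being traced. Giving 4-OHT at the conventional one hour could therefore fill the axons of procedure-responsive neurons and distort the ranking.

**Timing.** Both groups will receive 50 mg/kg in aqueous vehicle five hours after facial injection, without general anesthesia. Saline-driven labeling is expected to persist at two hours but approach baseline at five, whereas formalin-driven labeling continues.

**Validation.** As the best delay is uncertain, separate mice will first receive each treatment with a two-hour or five-hour delay, or 4-OHT alone. We will fix the delay at which saline resembles 4-OHT alone and formalin remains high. Total yield will not decide it.

**Analysis.** Labeled nuclei will be counted by side and subdivision at matched levels. Each density will be divided by that mouse's primary visual cortex density, once this reference is shown to be unaffected by treatment. Projections will be ranked only if formalin exceeds saline, with mice as replicates.

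**Scope.** Conclusions will concern neurons active as sensitization emerges, since exclusively acute responders may go unlabeled.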